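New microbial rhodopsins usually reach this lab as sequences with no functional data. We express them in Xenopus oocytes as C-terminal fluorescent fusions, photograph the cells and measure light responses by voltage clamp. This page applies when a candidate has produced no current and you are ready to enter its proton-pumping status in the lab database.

1. Enter "undetermined", however bright the cells look. Direct C-terminal tags, including short epitopes, can abolish genuine photocurrents.
2. Retest with the native, untagged C terminus, because recovery points to the tag.
3. Alongside it, test a construct led by rat gastric H+/K+-ATPase β-subunit residues 1–105, with the Kir2.1 Golgi trafficking signal separating rhodopsin from eYFP. Removing the tag alone leaves poor delivery uncorrected.
4. If both stay silent, assay untagged protein another way. The rescue is known from essentially one rhodopsin and may not transfer.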